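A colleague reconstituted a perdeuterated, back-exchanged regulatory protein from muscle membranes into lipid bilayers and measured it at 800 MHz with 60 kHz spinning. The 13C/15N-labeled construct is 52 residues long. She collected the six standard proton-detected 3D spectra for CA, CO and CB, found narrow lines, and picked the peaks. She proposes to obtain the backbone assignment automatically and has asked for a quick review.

Run FLYA on the six peak lists as proposed. Accept shifts that agree in at least 80% of runs, and confirm each stretch in the spectra.

Carbon matching becomes unreliable in chains approaching 300 residues, where overlapping amides obscure which carbons belong together and many neighbors look alike. Such proteins warrant a 4D CO/CA pair or a 3D nitrogen-linking pair from the beginning. This construct has only 52 residues, so its narrow amide peaks should seldom coincide and each link has few candidates. There is no reason to request extra spectrometer time.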